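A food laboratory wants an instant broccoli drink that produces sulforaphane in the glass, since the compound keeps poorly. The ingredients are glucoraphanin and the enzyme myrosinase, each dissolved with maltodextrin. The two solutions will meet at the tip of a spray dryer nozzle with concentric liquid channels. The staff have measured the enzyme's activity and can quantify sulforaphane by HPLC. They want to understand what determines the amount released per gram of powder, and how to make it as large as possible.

The assay reflects the substrate that survives processing, multiplied by the fraction converted after dissolution, plus any early product that persists. Sheltering the enzyme in the core addresses only conversion and overlooks substrate spent during drying.

To see where it is spent, let the droplet diameter shrink as d² = d₀² − κt. A solute with diffusion coefficient D has Péclet number Pe = κ/(8D), which compares surface retreat with diffusion. Large myrosinase has high Pe and piles up at the surface, where solidification soon stops it working. Small glucoraphanin has low Pe and reaches the center, which remains liquid longest. Enzyme fed centrally therefore has both substrate and time to react. The procedure follows from this.

1. Feed glucoraphanin inside and myrosinase outside.
2. Borrow starting conditions from garlic's alliinase system: 3% maltodextrin and 2.5 mL/min for each feed, a 120 °C inlet, and an outlet of at most 50 °C. Load substrate at 1–4% of carrier mass and enzyme at about a tenth of substrate mass, adjusting for activity.
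3. Dissolve the powder, allow an hour, and assay, confirming that conversion has leveled off. One glucoraphanin gives at most one sulforaphane, so yield is moles of product divided by moles of substrate loaded.
4. Assay an equivalent blend of separately dried ingredients. These never shared a droplet, so their yield is the target.
5. If the co-dried powder falls short, add fresh myrosinase to its solution. A rebound points to insufficient active enzyme. Otherwise substrate was lost, so examine channel assignment and moisture exposure.
6. Store the powder sealed and dry, because absorbed water restarts the reaction.

This mechanism has not been observed directly, and its practical support comes from garlic, where the wrong arrangement costs roughly a fifth or more. Run both arrangements for myrosinase. The benefit may vanish when reactions are slow, reactants are similar in size, or the enzyme is easily damaged at the surface.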